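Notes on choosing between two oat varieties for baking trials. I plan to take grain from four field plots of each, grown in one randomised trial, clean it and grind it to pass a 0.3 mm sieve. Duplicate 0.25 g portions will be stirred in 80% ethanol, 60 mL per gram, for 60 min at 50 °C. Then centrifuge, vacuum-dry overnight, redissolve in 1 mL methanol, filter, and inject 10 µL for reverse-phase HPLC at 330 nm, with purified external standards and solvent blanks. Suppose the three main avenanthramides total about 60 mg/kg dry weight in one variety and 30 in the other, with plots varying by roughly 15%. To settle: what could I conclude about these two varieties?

Is 0.25 g enough? Flour passing 0.3 mm gives roughly ten thousand particles or more per portion, so a well-mixed sample represents both bran and endosperm. Each portion gets 15 mL of solvent, which is ample, and both varieties are extracted alike. The portions hold about 15 and 7.5 µg of avenanthramides, giving roughly 150 and 75 ng per injection. Even divided among three peaks, that is comfortably measurable at 330 nm. Portion size will not distort the comparison.

Average the duplicates and treat plots as the replicates, four per variety. With 15% variation, the standard errors are about 4.5 and 2.3 mg/kg. The 30 mg/kg difference is about six times its own standard error, and a rough 95% interval for the ratio is 1.5 to 2.6.

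I could conclude that, under this trial's growing conditions, the first variety contains about twice as much of the three main avenanthramides. It is the one to take into baking trials if high avenanthramide content is the aim.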